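**Preparation as an experimental variable**

A sheet of heart cells that conducts unevenly is easily taken for a model of disease. Yet unpurified heart muscle cells derived from stem cells tend to behave this way merely because they were replated after about three weeks of differentiation. The defect persists through recovery, and its cause is unknown.

A low RNA integrity score likewise suggests careless extraction. But seeds released from dormancy by warm, dry storage can score poorly however well they are handled, even after rehydration, probably because their RNA was damaged in store.

In both cases, part of the outcome is settled before the measurement begins.

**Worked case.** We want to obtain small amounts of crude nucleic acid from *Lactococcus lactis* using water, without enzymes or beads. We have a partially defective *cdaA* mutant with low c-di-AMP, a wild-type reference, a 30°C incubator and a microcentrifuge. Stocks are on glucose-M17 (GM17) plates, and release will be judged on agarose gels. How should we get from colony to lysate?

The unspecified stretch is the cells' life before the shock, and states established then can outlast a wash. The final culture corresponds to the heart cells' original well or the seeds' storage, and lysis to the later measurement. Only experience with this bacterium supplies the direction: GM17, heart infusion and added NaCl can leave the mutant resistant to water, probably through their effects on turgor. Continuing in GM17 by habit could make us discard a workable method.

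The last growth should be in unsalted glucose-yeast extract broth, with GM17 kept for maintenance and starters. Combine 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per litre. Inoculate at 1:100 and grow to OD600 0.5. Pellet 1.5 mL, wash in 0.1 M potassium phosphate (pH 6.5) with 10 mM MgSO4, then in tenfold-diluted buffer. Resuspend in 100 µL water and spin within a minute. Check the yield, since the evidence is only qualitative. Salted cultures, at 0.05–0.2 M NaCl, serve only as rescue controls and should release less.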